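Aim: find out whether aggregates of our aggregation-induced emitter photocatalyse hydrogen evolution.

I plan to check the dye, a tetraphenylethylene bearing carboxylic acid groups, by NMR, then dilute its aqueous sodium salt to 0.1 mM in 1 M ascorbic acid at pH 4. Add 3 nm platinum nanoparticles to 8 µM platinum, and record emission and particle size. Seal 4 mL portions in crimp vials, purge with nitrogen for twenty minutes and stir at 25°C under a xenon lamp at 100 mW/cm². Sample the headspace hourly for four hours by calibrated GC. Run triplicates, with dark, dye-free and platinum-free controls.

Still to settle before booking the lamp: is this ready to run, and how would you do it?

Imagine that hydrogen rises steadily in the complete mixture and all three controls stay low. We would know that light, dye and platinum are needed, but would the original aggregates be responsible?

First, we need aggregates to exist. At pH 4, partial protonation and the high ionic strength should favour them, and we measure emission and size in the actual mixture. Some dye may stay dissolved, but free tetraphenylethylene loses its excitation very quickly through molecular motion, making it a less likely sensitiser. Ultraviolet light could generate hydrogen from ascorbate and platinum, but the dye-free control covers that. A routine visible-only filter could actually hurt, since this chromophore absorbs mainly in the near ultraviolet.

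Next, we should ask whether the dye survives illumination. Tetraphenylethylenes can photocyclise and then lose hydrogen to form diphenylphenanthrenes, which are flatter and have longer-lived excited states even when dissolved. Such a product could be the real sensitiser. It would require light and dye, and would still need platinum to evolve hydrogen, so every control would look right. Our NMR, emission and sizing all happen before it could form.

How likely is that here? Tight packing hinders cyclisation, while nitrogen and ascorbate suppress the usual oxidative route. However, dissolved molecules and aggregate surfaces remain mobile, and platinum could assist dehydrogenation. We have only 0.4 µmol of dye per vial, so cyclisation itself could release roughly that much hydrogen. A yield many times larger would exclude that source, but would not exclude catalysis by the product.

I would book the lamp with one addition: extract the dye from illuminated and dark vials afterwards and compare them by HPLC with absorbance and mass detection. I think photoconversion is a moderate risk rather than the likeliest outcome. Essentially unchanged dye, together with several turnovers and no induction period, would make me reasonably confident in crediting the aggregates.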